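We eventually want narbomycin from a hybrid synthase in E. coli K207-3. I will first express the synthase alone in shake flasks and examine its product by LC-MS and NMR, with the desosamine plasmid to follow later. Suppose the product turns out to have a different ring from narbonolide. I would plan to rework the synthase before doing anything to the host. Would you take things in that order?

Yes. Deleting host TDP-sugar pathways takes priority when adding desosamine genes pushes molar output far below that of a productive aglycone-only strain, which can happen even with complete glycosylation. Your wrong ring would appear before any sugar genes were present, so they cannot be responsible, and those deletions do not correct cyclization.

Check the construct, revise the hybrid junctions and ring-closing domain as needed, and compare each version's product with authentic narbonolide. Fix ring closure first, then bring in the sugar plasmid.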